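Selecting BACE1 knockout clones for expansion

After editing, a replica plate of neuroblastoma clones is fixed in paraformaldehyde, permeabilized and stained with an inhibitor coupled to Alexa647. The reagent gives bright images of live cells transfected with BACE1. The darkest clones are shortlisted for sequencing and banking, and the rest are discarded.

A quick reading could mistake unedited clones for knockouts. The dye is part of the ligand and can weaken binding enough that live transfected cells stain while fixed cells stay dark.

1. Start with an Alexa488 conjugate, because binding matters more than autofluorescence.
2. Assay its potency beside the parent inhibitor, since dyes can differ a hundredfold and this preference has limited support.
3. Score clones only once identically fixed wild-type cells stain and 2 µM unlabeled inhibitor blocks that signal. Otherwise, darkness says nothing about editing.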